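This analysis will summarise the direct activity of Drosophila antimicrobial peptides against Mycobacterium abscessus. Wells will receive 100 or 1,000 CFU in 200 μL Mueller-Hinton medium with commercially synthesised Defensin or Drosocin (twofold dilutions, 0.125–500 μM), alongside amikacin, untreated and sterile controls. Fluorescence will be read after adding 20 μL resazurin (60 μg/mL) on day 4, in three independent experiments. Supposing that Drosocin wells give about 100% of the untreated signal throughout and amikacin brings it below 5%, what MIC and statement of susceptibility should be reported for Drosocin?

Your amikacin result shows that the assay can detect inhibition, so the main question is whether the Drosocin had a fair chance to act. Natural Drosocin is O-glycosylated on a threonine, and synthetic material usually lacks that sugar unless ordered with it. The unglycosylated peptide is typically several times less potent against susceptible bacteria, and full-strength broth can reduce its activity further. However, susceptible Gram-negative species generally respond at roughly low to tens of micromolar. Hiding comparable activity here, without even a partial fall in signal at 500 μM, would take a loss of tens to hundreds of times.

A failed synthesis is possible but unlikely if the supplier's mass and purity data are in order. Inactivity is also biologically unsurprising, since Drosocin must reach the cytoplasm, the mycobacterial envelope is a formidable barrier, and your small inocula favour detecting any effect.

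I would report the MIC as greater than 500 μM at both 100 and 1,000 CFU per well. State that M. abscessus was not susceptible to synthetic Drosocin under these conditions, with no detectable inhibition from 0.125 to 500 μM in Mueller-Hinton medium at day 4. Give the peptide's glycosylation status in the methods, and avoid the clinical category "resistant", since no breakpoint exists.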